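A diatom researcher would naturally assume that photosynthetic cells need no broth before receiving DNA from bacteria. Yet Phaeodactylum grown with a little LB yields more colonies than equal numbers grown without it, possibly through altered physiology.

Similarly, yeast's ADH2 promoter is strong in cells grown on ethanol, but weak when they reach ethanol by exhausting glucose in minimal medium, possibly because protein synthesis falters. Both outcomes depend on earlier feeding.

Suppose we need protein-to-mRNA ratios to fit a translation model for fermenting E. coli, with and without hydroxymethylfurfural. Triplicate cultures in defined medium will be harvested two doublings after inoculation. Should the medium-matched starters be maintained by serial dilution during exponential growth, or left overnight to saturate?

Sampling closely follows preculture, whose effects can persist.

| Case | History | Readout |
|---|---|---|
| Diatom | Growth plate | Colonies |
| Yeast | Glucose exhaustion | Expression |
| E. coli | Starter | Protein per mRNA |

Only the pattern is shared. In E. coli, saturated controls accumulate acetaldehyde and can induce detoxification genes beyond the treated starters, which clear their aldehyde. Leftover protein would shrink the treatment difference, and the model would infer repressed translation.

**Remember:** this early, more mRNA without more protein may mean that the control inherited a supply. The evidence is indirect, but neither matched media nor missing stationary-phase genes dismisses it. Choose serial dilution, allowing about eight doublings to clear a twentyfold starting level. Before fitting, assay discordant proteins in both starters and see whether further growth closes the gap.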